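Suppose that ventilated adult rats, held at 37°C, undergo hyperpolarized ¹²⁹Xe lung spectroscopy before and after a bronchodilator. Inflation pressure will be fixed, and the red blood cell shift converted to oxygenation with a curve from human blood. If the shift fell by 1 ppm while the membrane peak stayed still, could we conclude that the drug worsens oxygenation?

The conclusion passes through a conversion built for different subjects. Such rules carry their source's properties with them, and make new cases seem to behave like the old. A watering rule that suits earthworms in artificial soil, for example, can leave natural soil too dry, because finer pores grip the water harder.

Here the curve imposes the human association between a lower shift and less oxygen. Rats reportedly run the other way, so an improvement could be recorded as harm.

The conclusion is therefore unsupported. In pigs, the red cell shift falls as oxygenation rises, and limited evidence suggests a drop of about 2 ppm from 40% to 100% oxygen, despite saturated arterial blood and a stationary membrane peak. Rats need their own numbers. Give untreated animals several oxygen levels in random order, allowing about 20 minutes each, and measure arterial oxygen pressure just before scanning. Regress the shift on that pressure, assuming no plateau, and confirm the drug's effect with blood gases.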